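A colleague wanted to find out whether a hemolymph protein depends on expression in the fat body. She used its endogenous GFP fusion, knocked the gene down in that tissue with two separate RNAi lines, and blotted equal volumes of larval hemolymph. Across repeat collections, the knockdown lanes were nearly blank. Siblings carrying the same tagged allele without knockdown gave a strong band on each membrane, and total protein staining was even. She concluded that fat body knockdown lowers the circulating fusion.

Accept her conclusion as written. Empty lanes are ambiguous when nobody knows whether a particular fusion can be seen in hemolymph, as when screening new candidates. That is when a set of similarly tagged, established circulating proteins is needed to gauge misses. Her sibling lanes show that this very fusion is secreted, keeps its tag and rises above background on the same membrane. With even loading and two RNAi lines agreeing, the lost signal is meaningful. She should quantify it relative to the siblings and report the reduction.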